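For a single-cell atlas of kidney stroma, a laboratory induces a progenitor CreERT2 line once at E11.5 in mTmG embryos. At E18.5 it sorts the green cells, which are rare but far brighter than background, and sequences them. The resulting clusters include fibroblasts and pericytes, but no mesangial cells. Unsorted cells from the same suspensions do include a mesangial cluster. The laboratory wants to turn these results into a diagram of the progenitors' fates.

The telling detail is that entry into the dataset required one particular reporter to recombine during one pulse. A clean sorting gate shows that switched cells are easy to collect, but leaves open how many descendants never switched.

Let D(j) be the number of recoverable descendants of type j, and p(r,j) the fraction that inherit a switched copy of reporter r. The number available for sorting is

L(r,j) = D(j) × p(r,j).

The share of type j in the atlas is then

S(r,j) = L(r,j) / (sum of L over all types).

This matches the true composition only if p is equal across types, which need not hold when founders differ in Cre activity. If p is small, a type with few founders may receive no label at all, and deeper sequencing cannot restore it. One reporter cannot distinguish small D from small p. Changing the reporter holds D constant while potentially changing p more than tenfold, even within Rosa26. The procedure follows from that.

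1. Vary only the reporter by mating driver heterozygotes to R26R-EYFP/mTmG mice and comparing driver-positive littermates.
2. Record labeled cells divided by live cells at the sorter. Compute the between-reporter ratio within each of several litters.
3. If feasible, remove differences between embryos by checking double-reporter animals with spectral cytometry or dedicated GFP/YFP filters.
4. Calculate S for mesangial cells under each reporter. Also search thick confocal sections for sparse clusters, applying anti-GFP only to single-reporter kidneys because it detects both proteins.
5. Validate added fates through independent markers, driver expression at induction, and tamoxifen-free controls.

Draw the diagram from the more efficient reporter, treating labeled fractions of each compartment as minimums. Evidence on reporter rankings is too thin to predict the winner for this driver. Because p may depend on cell type, no overall ratio can repair the original atlas. Until the comparison is done, mark the mesangial branch as unresolved.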